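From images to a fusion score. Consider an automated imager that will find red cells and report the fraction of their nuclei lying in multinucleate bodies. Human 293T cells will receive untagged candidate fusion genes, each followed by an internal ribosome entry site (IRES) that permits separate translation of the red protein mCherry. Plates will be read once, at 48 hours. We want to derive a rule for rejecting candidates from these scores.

A red cell requires plasmid uptake, transcription and reporter translation. A fusion score additionally requires enough working candidate protein, and fused cells that remain until imaging. The score is therefore S(format, time), and a background value at one setting does not determine the others.

This gap is real in 293T cells, where two species I rotavirus NSP1-1 proteins fuse weakly alone at 18 hours but not detectably from IRES constructs with green fluorescent protein (GFP) at about 48. Reduced expression and loss of small fused cells are only possible explanations, and the same failure isn't established for mCherry. If it occurs, this imager will reject active candidates.

Two variables require four measurements: S(IRES, 18), S(IRES, 48), S(alone, 18) and S(alone, 48). Use untagged genes, one backbone, equal DNA and separate wells. Identify cells by nuclear and F-actin stains, since the gene alone gives no red. Include empty vector, a GFP plasmid and a known fusion protein that must score positive.

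Accept clear fusion at any setting. With four negatives, check expression and try another line before rejecting the candidate.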